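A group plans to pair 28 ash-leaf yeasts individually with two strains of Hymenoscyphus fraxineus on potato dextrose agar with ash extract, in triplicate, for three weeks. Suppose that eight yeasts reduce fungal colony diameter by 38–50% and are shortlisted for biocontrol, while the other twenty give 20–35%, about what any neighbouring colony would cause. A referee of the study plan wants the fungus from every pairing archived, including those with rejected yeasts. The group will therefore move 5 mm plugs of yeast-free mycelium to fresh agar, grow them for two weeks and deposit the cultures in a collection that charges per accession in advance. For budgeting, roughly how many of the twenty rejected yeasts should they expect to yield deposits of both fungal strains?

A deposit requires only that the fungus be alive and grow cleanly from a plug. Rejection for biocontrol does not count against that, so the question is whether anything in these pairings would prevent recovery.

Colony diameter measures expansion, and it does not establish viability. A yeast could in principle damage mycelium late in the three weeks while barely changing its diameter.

The budget therefore turns on whether shortlisting by diameter also removes the yeasts that kill. It would do so only if slowing the colony's edge and destroying established hyphae went together, and the plan contains no test of that. The archive transfer will be the first time survival is examined at all.

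Argument alone cannot say whether the two traits are linked or how common killing is. Experimental results with this fungus indicate that they are largely unrelated. Killers turn up among modest inhibitors about as readily as among strong ones, and can make up around a third of the yeasts or somewhat more. The effect is often specific to one fungal strain, so an affected yeast will typically supply one deposit instead of two. Extra replicates will not rescue a combination that is consistently lethal.

The group should expect appreciably fewer than twenty complete pairs, with twelve or thirteen as a working figure. Counting the surviving strain from the other pairings, that means a little over thirty accessions. The estimate rests on few strains, so payment should wait until the plugs have had their two weeks on fresh agar, alongside plugs from unpaired colonies to show what normal regrowth looks like.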